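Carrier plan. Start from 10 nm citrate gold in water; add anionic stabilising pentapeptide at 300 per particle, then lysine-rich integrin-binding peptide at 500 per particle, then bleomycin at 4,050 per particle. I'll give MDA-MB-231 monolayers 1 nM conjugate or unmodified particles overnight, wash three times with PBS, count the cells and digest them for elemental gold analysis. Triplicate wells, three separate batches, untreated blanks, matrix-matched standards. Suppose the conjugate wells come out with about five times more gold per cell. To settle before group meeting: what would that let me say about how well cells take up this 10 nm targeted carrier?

The obvious reading is that integrin targeting makes cells take up the 10 nm carrier five times better. The blanks, standards and separate batches should make the gold measurement itself reliable.

That reading assumes the conjugate is still dispersed. Citrate gold stays apart through its negative charge, and 300 pentapeptides give only partial coverage of roughly 300 nm² of surface. I then add 500 peptides carrying several positive charges each, followed by thousands of cationic bleomycin molecules. That is enough to neutralise or bridge the particles, so clumping is a real possibility, and nothing in the plan would detect it.

It would also push the result in the observed direction. Single 10 nm particles barely settle overnight, whereas clumps a few hundred nanometres across can sink onto the monolayer, stick through PBS washes and be engulfed. Digestion counts all of that gold. The effect could be fivefold, would fall preferentially on the conjugate arm and would recur in every batch.

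I need absorbance spectra and dynamic light scattering after each addition and after overnight incubation in medium, looking for a broadened, red-shifted 520 nm peak and increased size. A brief iodine and iodide etch would remove gold from the cell surface.

For now, I can report five times more cell-associated gold with this preparation, but I cannot yet attribute it to better uptake of a 10 nm targeted carrier.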